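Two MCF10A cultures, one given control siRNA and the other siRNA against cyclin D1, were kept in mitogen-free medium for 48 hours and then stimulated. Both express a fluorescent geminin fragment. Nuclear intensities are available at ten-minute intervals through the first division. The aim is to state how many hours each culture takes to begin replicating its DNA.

While APC/C-Cdh1 is active, the fragment is degraded and fluorescence follows a baseline. Inactivation adds a rising component, which suggests fitting F(t) = a + b·t + c·max(0, t − t0) around the upturn.

Nothing in this expression measures DNA synthesis. In cycling cells, replication happens to begin near t0. After starvation, it first becomes detectable approximately an hour later, so treating t0 as entry understates the wait. We need another term, giving entry = t0 + d − stimulation time.

A cell fixed at time T has spent T − t0 past onset, and it will typically label with EdU only if that interval exceeds d. This tells us how to find d. Film both cultures alongside cycling cells, pulse EdU for 10–15 minutes during the wave of entry, and fix straight away. Plot median EdU against T − t0 in half-hour bins, and read d where the curve permanently clears the reporter-low G1 level.

Cycling cells should give nearly zero. Calibrate each siRNA separately, because the one-hour expectation has narrow support and may not hold after knockdown.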